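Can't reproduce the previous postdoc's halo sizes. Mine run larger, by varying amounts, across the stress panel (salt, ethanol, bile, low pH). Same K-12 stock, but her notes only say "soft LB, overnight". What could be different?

My first suspect is softer or wetter agar, since even 0.25% versus 0.3% changes halos considerably. Next is incubation, as "overnight" could mean 12 hours at 30°C or 18 at 37°C. Then consider the media: LB comes with 5 or 10 g/l salt, bile products differ and may weaken the gel, ethanol evaporates, and autoclaving agar at low pH softens it.

Compare unstressed controls first. If yours are larger too, try 0.25, 0.3 and 0.35% agar at both temperatures, reading at 8 and 16 hours. If they match, look at how the stressors were added. Her order records or a quick email could settle it.

Failing that, fix your own conditions and report halos relative to same-day controls. That won't cancel any softening by bile or acid, so check whether a small bead sinks further in those plates. Reproducing her ranking of the stresses matters more than matching millimetres.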